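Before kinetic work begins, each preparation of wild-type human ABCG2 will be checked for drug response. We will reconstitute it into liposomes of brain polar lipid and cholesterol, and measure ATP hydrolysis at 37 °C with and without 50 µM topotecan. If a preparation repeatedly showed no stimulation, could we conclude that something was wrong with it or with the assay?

Assessment. Requiring a substrate to raise turnover presumes that the occupied enzyme outruns the vacant one. That can fail where the surroundings hurry the vacant enzyme along. In nanodiscs, for instance, topotecan slows sound ABCG2, probably by impeding closure, even though estrone-3-sulfate can still stimulate it.

This proposal, however, uses liposomes. There the basal rate is low, and topotecan at this concentration stimulates the human transporter. A flat response would therefore be a real sign of trouble, and the proposed inference holds. Keep the check as written, and hold back any preparation that fails it.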